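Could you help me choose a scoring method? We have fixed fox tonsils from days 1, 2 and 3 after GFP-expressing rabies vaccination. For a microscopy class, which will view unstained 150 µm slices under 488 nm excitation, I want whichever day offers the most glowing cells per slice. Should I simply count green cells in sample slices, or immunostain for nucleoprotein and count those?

Comparing days by a reporter normally makes me pause, because a label that fades within its cells makes older samples look emptier than they are. In these tonsils, GFP and nucleoprotein agree on day 1, but from day 2 some strongly stained cells have no detectable GFP, probably because it is the less durable protein. Anyone measuring infection must therefore define it by nucleoprotein.

Your later samples may well contain such cells, but omitting them is an error only if they belong in the total. You want the cells that students can see without staining, and a cell that is dark for you will be dark for them. Count green cells at the class's microscope settings, and take the day with the most per slice.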